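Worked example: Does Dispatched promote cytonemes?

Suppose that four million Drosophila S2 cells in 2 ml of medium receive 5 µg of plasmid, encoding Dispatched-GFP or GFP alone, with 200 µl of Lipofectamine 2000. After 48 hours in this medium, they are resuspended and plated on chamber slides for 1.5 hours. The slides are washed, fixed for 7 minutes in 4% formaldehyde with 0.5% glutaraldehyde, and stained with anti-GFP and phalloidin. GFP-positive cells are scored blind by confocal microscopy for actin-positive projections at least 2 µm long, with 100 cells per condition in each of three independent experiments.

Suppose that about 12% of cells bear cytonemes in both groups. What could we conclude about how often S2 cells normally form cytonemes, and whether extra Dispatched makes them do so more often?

Let's follow the cells from the well to that 12%. They first meet 200 µl of Lipofectamine 2000 in 2 ml, roughly 10% by volume and 40 µl per µg of DNA. A usual dose for this well is around 10 µl, so we have roughly twenty times that, left on for two days. Ordinary lipofection might shift protrusions modestly, but this much excess cationic lipid is likely to damage membranes and kill many cells. Cytonemes are thin membrane tubes that need active actin assembly, so the survivors may well form them poorly.

Next we resuspend, plate and wash. Dead and weakly attached cells leave, and we then count only the GFP-positive remainder. We can still find 100 cells in a badly injured culture, so the score hides those losses. Both groups get the same lipid, but a shared injury could cap cytoneme formation and mask any benefit from Dispatched.

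Could we also lose projections at fixation? Some may break, but brief fixation with glutaraldehyde preserves them well, and phalloidin detects them whichever GFP construct is present. That is a much smaller concern.

We can therefore conclude only that about 12% of adherent, transfected survivors bear cytonemes, with no detectable Dispatched effect under these conditions. We cannot call that the normal frequency or say that Dispatched fails to promote them. We should check whether 200 µl is a transcription error and, if it is real, repeat with roughly 5–15 µl, measuring viability and including untreated and lipid-only cells scored by phalloidin.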